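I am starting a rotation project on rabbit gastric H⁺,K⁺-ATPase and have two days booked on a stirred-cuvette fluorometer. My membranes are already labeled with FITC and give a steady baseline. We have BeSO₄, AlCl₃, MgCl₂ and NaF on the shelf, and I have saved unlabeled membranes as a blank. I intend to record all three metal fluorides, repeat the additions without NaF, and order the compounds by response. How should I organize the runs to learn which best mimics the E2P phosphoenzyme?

The most important change is to take aluminum fluoride out of your ranking. At 1 mM AlCl₃ with 4 mM NaF, it can quench FITC heavily, apparently regardless of conformation, and bury real signals of less than 10%. Both your controls would look clean, since neither puts dye and complex together. Learn about that state from radiolabeled antagonist binding or structural work.

On the first day, use about 7 µg/mL membranes in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0 and 37 °C. Stir, excite at 495 nm and collect at 515 nm. Take a baseline in a fresh cuvette before each addition.

1. Make real E2P with 5 mM MgCl₂ plus 5 mem phosphate, that is, 5 mM of each. Your standard should be a rise of around 8%, half complete in some 20 seconds.
2. Try 1 mM BeSO₄ plus 4 mM NaF, which should rise nearly as far within seconds.
3. Try 5 mM MgCl₂ plus 10 mM NaF, which should fall by around 8%. Its half-time is just over a minute, so allow ten minutes to cover seven half-times.

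Express each response as 100 × (plateau − baseline)/baseline after correcting for drift and dilution. The better mimic matches your standard in direction and amplitude, although this says nothing about the luminal gate.

On the second day, time inhibition or phosphorylation. Half-times within about twofold of the optical ones support your interpretation, whereas inhibition alone does not. The labeled pump cannot bind ATP, so use p-nitrophenyl phosphate for activity.

Finally, test every complete mixture on free dye and denatured labeled membranes, checking for acidification, which also dims fluorescein. Any change means interference. Whether less aluminum avoids the trouble is unsettled, so accept it only at a dose that passes both tests and still inhibits fully. Avoid subtracting a free-dye trace, because attached dye may be quenched differently.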